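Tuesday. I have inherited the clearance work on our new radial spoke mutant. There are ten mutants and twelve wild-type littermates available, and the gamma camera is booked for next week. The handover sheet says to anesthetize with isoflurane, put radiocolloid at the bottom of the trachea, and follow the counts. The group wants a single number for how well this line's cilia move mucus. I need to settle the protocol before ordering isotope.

What would move my tracer? Cilia would, but so would every exhalation. A sleeping mouse with motionless cilia can manage roughly 80% of normal clearance, so following the sheet could lead me to call total failure a mild defect.

Could I scan a known immotile line and subtract its rate? No, that assumes airflow does equal work in every mouse. It does most of the work when cilia fail and little when they beat, so I would be subtracting real ciliary transport from my wild types.

I need to stop the airflow itself. Cilia carry on after death, so a freshly euthanized wild type should still clear well, while a mutant with useless cilia should sit near zero.

Here is what I will do:

1. I will overdose each mouse with ketamine/xylazine before it gets tracer, confirm death, and move straight on, timing the delay and leaving the airways intact.
2. I will keep it flat at 37°C throughout and put radioactive alignment markers under the skin.
3. I will ease about 150 nL of technetium-99m sulfur colloid, around 10 µCi, onto the airway near the bifurcation.
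4. Within about 30 seconds, I will start a 15-minute acquisition with the stomach out of frame.
5. I will compute percent cleared as 100 × (1 − remaining counts/initial counts) and fit the fast early phase, probably five minutes, depending on my control curves.
6. My number will be 100 × mutant slope/wild-type slope, both obtained after death.

Not every lab sees the same pattern, so I should pilot this, which also gives me a variance for group sizes. I want euthanized wild types near their live rate, roughly 8–11% per minute depending on site, and known immotile mice near zero. If wild types lag, I will look for chilling, delay or a cannula scrape before using any mutants.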